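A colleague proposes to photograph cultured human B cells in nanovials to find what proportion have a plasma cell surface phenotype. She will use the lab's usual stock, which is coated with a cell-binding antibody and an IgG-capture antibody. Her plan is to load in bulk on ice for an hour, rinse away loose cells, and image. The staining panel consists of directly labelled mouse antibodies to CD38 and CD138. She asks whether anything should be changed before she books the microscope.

The plan is sound. The point worth considering is the pairing of cultured human B cells with an IgG-capture coating. When that combination is used to measure secretion, nanovials holding IgM-positive cells show false IgG signal even after loading on ice, most likely because IgG from other cells reaches them through the shared liquid. For such an assay, one adds soluble anti-IgG to the cells beforehand and washes it out before warming.

Her panel, however, detects only CD38 and CD138. It contains no anti-IgG detection stain, so any IgG that attaches to the nanovials will be invisible in her images. Her result comes from markers on the cells themselves, and a cell will be classified the same way whether its nanovial has collected plenty of IgG or none. The nanovials are serving simply as holders. A blocker would use up reagent to lower a signal that she isn't recording.

She should book the microscope, load on ice without a blocker, and score CD38 and CD138 as she intended.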